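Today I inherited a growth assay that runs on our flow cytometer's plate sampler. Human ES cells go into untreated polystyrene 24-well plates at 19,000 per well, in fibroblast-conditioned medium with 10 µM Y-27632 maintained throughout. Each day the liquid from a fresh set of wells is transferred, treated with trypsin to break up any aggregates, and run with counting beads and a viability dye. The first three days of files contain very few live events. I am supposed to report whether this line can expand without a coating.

A quick report of "no growth" could write off a healthy culture that never reached the cytometer. The assay assumes that cells cannot stick to these wells. Yet I have about 10,000 cells/cm², conditioned medium and continuous ROCK inhibition, which together favour attachment to untreated plastic. With myosin II-dependent junctions weakened, most cells should be sitting separately on the bottom.

I will inspect the floors of the unharvested wells first. Then I will collect the liquid, release the attached cells with trypsin-EDTA and count both fractions. Their sum is my live yield, and doubling time is elapsed time × ln 2 / ln(final yield/initial yield). I need to repeat the early time points, and would expect a little over 30 hours per doubling.

For comparison I will run mTeSR on bare plastic, where attachment should fail, and conditioned medium on Matrigel, where colonies should persist, both at the same dose. I will also stain for Oct3/4 and Nanog. Attachment has only been described qualitatively, by one laboratory, so I must measure our attached fraction myself.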